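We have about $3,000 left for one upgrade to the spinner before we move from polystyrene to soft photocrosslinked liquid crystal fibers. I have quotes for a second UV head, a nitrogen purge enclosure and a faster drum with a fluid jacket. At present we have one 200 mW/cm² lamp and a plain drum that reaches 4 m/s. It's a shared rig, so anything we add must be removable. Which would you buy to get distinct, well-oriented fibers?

I'd buy the nitrogen enclosure, assuming your material cures through acrylates. Polystyrene holds its shape as soon as it dries, but a soft liquid crystal precursor keeps flowing and relaxing until it gels. Oxygen diffuses through a micron-sized fiber in a fraction of a second and keeps quenching the radicals, so removing it helps both fiber definition and retained orientation.

Your lamp is already strong enough for most inerted formulations. Doubling the intensity typically speeds an oxygen-free cure by only about 40%. A drum at 4 m/s is also a reasonable start for alignment, and much of the molecular orientation comes from stretching in the jet.

Before ordering, cure two very thin, dried films for a second or two, one in air and one in a nitrogen-flushed bag, and compare tack and solvent resistance. A clear gain under nitrogen supports the purchase. Also compare spinning in air with your drum unheated and near 50 °C, if that is well below the uncured clearing point. A cheap, removable infrared lamp kept clear of solvent vapor will do. Warmth can improve definition and alignment, probably by speeding gelation more than flow, and if it's enough you can skip the enclosure.

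The jacketed drum is better if your mixture is only nematic away from room temperature, or if fibers come out distinct but poorly aligned at full speed despite a fast cure. The second head makes sense mainly for oxygen-tolerant chemistry, such as thiol-ene, when one lamp can't cover the deposition zone.

Ask for a lift-off enclosure with quick-connect gas fittings, a window that transmits your wavelength, and an outlet to extraction. Keep money for an oxygen meter and gas, and have the room's asphyxiation risk checked. Aim for below 0.5% oxygen at the drum, and nearer 0.1% if practical.

For the first purged run, use about 2% photoinitiator on solids, full drum speed and 0.3 to 0.5 mL/h. Light the landing zone, shade the needle, and keep the drum well below the clearing point. Dry nitrogen can change how the jet behaves, so tune with the purge on. If fibers still merge, lengthen the gap to shed solvent, then add carrier polymer. Check single fibers between crossed polarizers, since parallel fibers don't guarantee aligned mesogens.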